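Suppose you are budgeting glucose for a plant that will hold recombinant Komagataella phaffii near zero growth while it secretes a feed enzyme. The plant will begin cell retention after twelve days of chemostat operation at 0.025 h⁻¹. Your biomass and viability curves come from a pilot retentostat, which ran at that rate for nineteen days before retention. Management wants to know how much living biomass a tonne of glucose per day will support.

Ignoring production and death, you divide glucose supply by the maintenance coefficient. But does the pilot's coefficient apply? An extra week in a slow chemostat can nearly double later maintenance and reduce viability and biomass yield, despite steady state and few added generations. Your forecast could therefore be about half the true capacity. The evidence is too narrow to justify simply doubling it. Mark it provisional, repeat the pilot in replicate with the plant's twelve days, and refit maintenance. Then write that time limit into the operating procedure.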